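A performance figure measured on one kind of sample carries that kind's properties with it. Today's reading gave an example. An antibody assay can detect most of the egg protein in a heavily contaminated cookie but under half at trace levels, for unknown reasons. Correcting a trace reading with the high-level figure understates the allergen, however well replicates agree. The cure is references resembling the sample.

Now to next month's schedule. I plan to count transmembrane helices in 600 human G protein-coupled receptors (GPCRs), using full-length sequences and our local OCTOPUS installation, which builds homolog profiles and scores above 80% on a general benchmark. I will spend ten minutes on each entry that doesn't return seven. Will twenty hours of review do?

Twenty hours allows for 120 entries, so I have borrowed an error rate from a different population, and my estimate will describe that population. The benchmark is my concentrated reference, and the receptors are my trace samples. Benchmarks discard similar sequences, whereas my list could repeat one difficult feature hundreds of times. I may be booking far too little time.

Neither a good general score nor profiles guarantee accuracy within a family, even one this familiar. OCTOPUS can find seven helices in only about half of human GPCRs, which would mean fifty hours. I can't simply adopt that figure either, since labs get mixed results with predictors, including unexplained reversals of rank.

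Before booking anything, I will remove signal peptides, constrain the trimmed ends to be non-cytosolic, and score several predictors on well-characterized members of each large subfamily. I will take counts from curated annotation where it exists, use a consensus constrained by experimental evidence elsewhere, and budget from the fraction flagged in a pilot.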